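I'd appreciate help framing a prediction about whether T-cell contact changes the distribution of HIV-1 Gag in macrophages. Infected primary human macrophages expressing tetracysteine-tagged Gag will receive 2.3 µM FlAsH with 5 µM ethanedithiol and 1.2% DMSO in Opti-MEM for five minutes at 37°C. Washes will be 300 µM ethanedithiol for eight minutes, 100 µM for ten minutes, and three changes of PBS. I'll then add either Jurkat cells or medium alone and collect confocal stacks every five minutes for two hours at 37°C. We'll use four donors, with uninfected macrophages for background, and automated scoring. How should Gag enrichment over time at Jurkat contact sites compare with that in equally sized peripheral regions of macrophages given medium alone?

From the macrophage's side, the first event is five minutes with a little DMSO and a low micromolar arsenical. Arsenic could attack enzymes with paired thiols, but FlAsH arrives capped by ethanedithiol, and the next eighteen minutes of dithiol washes remove much of what binds weakly. To erase a contact response, that exposure would have to disable trafficking or the cytoskeleton for most of the recording. That is unlikely at this dose, provided the cells go promptly from PBS into warm medium.

Gag, meanwhile, acquires less than a kilodalton of dye at its tag, which is unlikely to block assembly. Much of it already sits in assembling or completed particles within membrane compartments, so even somewhat slower budding would leave a pool available to move. The Jurkat cells arrive after washing and encounter very little dye.

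Over the next two hours, newly made Gag goes unlabelled, while the labelled pool faces about 25 stacks and some bleaching. It would have to largely disappear to hide recruitment, but macrophages retain virus for much longer than this, and contacts can form within tens of minutes. Expressing regional intensity relative to whole-cell intensity will handle moderate fading.

I would predict that labelled Gag becomes progressively enriched at stable Jurkat contacts, roughly over tens of minutes to two hours, while equally sized peripheral regions in medium-only cells fluctuate around baseline. Not every contact will recruit Gag. Frame the result as redistribution of pre-existing Gag towards the contact, consistent with virological synapse formation.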